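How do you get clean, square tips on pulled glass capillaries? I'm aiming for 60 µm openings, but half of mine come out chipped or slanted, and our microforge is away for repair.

Score the taper lightly and break it by pulling along its axis. Slants usually come from bending, and chips from pressing too hard.

1. Pull a long, gradual taper, so a small error in position barely changes the diameter.
2. Support it under a stereomicroscope and find the cutting point. The bore ratio stays roughly constant, so with 1.0/0.58 mm tubing, a 60 µm opening lies near 100 µm outside diameter.
3. Stroke once, at right angles, with a fresh edge of a ceramic scoring tile. The taper of a spare capillary also works.
4. Pull the end straight off with tweezers, wearing eye protection. If it resists, score again rather than forcing it.
5. Inspect from the side, then roll it a quarter turn, since a slant can hide in one view.

If scoring stays unreliable, break the tips at 30 to 40 µm and sand them back. Hold each upright against wet 2000 to 3000 grit paper with almost no pressure, measuring every few strokes. It's slower but more forgiving, and will rescue many of your undersized rejects. Finishing on 1 to 3 µm lapping film removes small chips.

Flush from the wide end with filtered water, then ethanol, so debris doesn't dry inside. Leave any silane treatment until last, because cutting exposes untreated glass.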